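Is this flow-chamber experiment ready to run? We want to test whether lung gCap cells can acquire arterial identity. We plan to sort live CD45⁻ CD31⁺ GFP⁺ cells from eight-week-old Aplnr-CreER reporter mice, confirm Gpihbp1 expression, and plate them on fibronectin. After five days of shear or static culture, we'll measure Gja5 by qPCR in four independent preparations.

Best answer: You want to show that one kind of cell turns into another, which requires knowing that the second kind wasn't there at the start. Selection on a shared marker can bring a few along, and if they survive or divide better under treatment, the culture changes without any cell switching identity.

In your chambers, arterial cells carried through the sort might hold on better under shear, or raise their own Gja5. I can't say that they will, but either would look like capillary conversion.

So it needs a pilot first. Aplnr-CreER gives you gCap-enriched endothelium, with some arterial and venous cells labeled as well. They make up about 4% of labeled cells in sections, which may miss the finest branches, and that figure isn't a measurement of your tube. Gpihbp1 can't certify purity either, as labeled venules share it.

Add CD157 to reject venous cells and Kit to favour gCap cells, using fluorescence-minus-one controls. Collect the parent, the CD157⁻ Kit-high fraction and the rejects, and assay Gja5, Slc6a2 and Amigo2 before plating. These are candidate gates, and rerunning cells through the sorter won't validate them. Look for depletion of those three transcripts, and, because a few founders could matter in culture, count the remaining arterial cells in a single-cell profile of your starting material.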